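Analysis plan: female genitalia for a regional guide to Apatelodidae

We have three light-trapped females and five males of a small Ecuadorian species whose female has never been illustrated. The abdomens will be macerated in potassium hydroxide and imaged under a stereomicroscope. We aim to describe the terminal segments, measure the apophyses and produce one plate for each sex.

Each female will be inspected and photographed with her terminalia still retracted, before any brushing or flushing. In Mimallonidae, pouches beside the papillae anales can hold loose setae, apparently from the male, and extension alone can expel most of them. Evidence is slight, so we will check whether this applies to our species. We will extend slowly, save any contents in separate left and right vials, and compare them with any easily shed setae on the males. Repeating the same photographs after extension will reveal losses. Cleaning will come last.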